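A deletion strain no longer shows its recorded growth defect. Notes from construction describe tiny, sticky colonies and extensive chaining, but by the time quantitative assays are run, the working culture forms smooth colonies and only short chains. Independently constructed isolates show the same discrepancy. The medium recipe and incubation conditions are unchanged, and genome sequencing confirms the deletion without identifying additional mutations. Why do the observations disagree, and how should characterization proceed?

The likeliest explanation is that the cultures adapted between construction and assay. A cell-separation mutant can lose much of its growth and chaining defect within a handful of passages with no detectable suppressor. Each restreak or overnight favours faster, better-separating cells, so independent isolates can all improve.

The mechanism is uncertain. Routine short-read analysis often misses amplifications, insertion sequence movements, inversions and mixed populations, or cells may gradually compensate through regulation. The original colonies may also have been stressed by transformation and selection, and chaining varies with growth phase and vortexing.

Compare the earliest frozen stock, the working culture and the parent side by side, with identical handling. Start on plates, since fresh mutants may not grow in broth. If there is no early stock, rebuild the deletion, photograph the primary colonies and freeze them with minimal outgrowth. Then follow several lineages and the parent through at least five passages, or as many as the working culture has had if that is more, freezing intermediates. Score each trait separately, since some may persist while others fade. Measure the full range of chain lengths by light microscopy with gentle handling, including clumps, because loss of the longest chains is the telling change.

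Smooth colonies that appear sporadically and breed true suggest suppressors, whereas a uniform, reversible shift suggests physiology. Compare early and late reads for coverage changes and new junctions, using long reads if needed. Restoring the gene in the adapted strain and deleting it again is also informative, since immediately healthy colonies implicate the background.

Even if the genome still looks clean, measure the primary defect in fresh isolates with a complemented control, recording generations since construction. If it fades too quickly, use inducible depletion. Keep the existing measurements, but report them as describing the passaged strain.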